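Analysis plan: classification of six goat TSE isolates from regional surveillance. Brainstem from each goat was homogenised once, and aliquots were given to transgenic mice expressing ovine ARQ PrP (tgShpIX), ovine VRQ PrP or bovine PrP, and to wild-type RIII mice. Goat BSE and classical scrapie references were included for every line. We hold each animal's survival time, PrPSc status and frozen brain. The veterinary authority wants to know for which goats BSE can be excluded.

The primary outcome will be each isolate's relative transmission efficiency across the three transgenic lines. Band size alone cannot classify an isolate, because the recipient helps determine it. Genuine goat BSE can give a 21K unglycosylated band in some mice, while classical scrapie can give 19K, especially in bovine PrP mice.

1. We will remove negative animals lost before day 100 and calculate the fraction positive for each isolate in each line.
2. We will score the mean survival of positive animals as 1.00 below 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 thereafter. Efficiency equals this score multiplied by the fraction positive.
3. We will flag an isolate as BSE-like if its efficiency in VRQ mice is lower than in both ARQ and bovine PrP mice.
4. We will blot every positive brain separately and tabulate 19K, 21K and mixed patterns. Any 19K keeps BSE open until all comparisons are complete.
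5. We will judge each line against its own references, since uniform bands in one line do not predict another with identical PrP. In tgShpIX, BSE should give mostly 19K with a 21K minority, very roughly one in six. Such a minority will neither exclude BSE nor establish contamination.
6. We will check glycosylation in bovine PrP mice, where BSE is mostly diglycosylated and scrapie-derived 19K is much less glycosylated. In RIII mice, we expect 19K from BSE and 21K from scrapie, including CH1641-like scrapie.
7. We will report BSE as excluded only when the profile and blots both support scrapie. Disagreement, or poor transmission in every line, will be reported as inconclusive.

These expectations rest on thin evidence, so we will check them against our references and will not use the proportions as acceptance thresholds. Low titre can distort profiles, and the approach is untested for BSE and scrapie mixtures.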